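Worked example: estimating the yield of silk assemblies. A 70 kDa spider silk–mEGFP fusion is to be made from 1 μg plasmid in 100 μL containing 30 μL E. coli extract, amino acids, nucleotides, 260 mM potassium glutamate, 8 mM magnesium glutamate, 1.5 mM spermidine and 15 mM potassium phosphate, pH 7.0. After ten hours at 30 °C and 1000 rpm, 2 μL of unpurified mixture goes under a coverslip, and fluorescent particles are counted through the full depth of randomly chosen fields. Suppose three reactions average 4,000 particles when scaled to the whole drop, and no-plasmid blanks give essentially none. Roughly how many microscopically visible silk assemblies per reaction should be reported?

The counted drop is 2 μL of a 100 μL reaction, so the scaling factor is 50. Counting through the full depth means that settling under the coverslip does not bias the result, provided the mixture was evenly suspended when sampled.

The main question is whether the particles owe their existence to silk. The no-plasmid blank excludes autofluorescent debris, but it contains no mEGFP and so cannot exclude clumping of the tag in a shaken, salty extract. To change a rough estimate, such clumps would have to supply something like half the count. That is unlikely. mEGFP is a stable, highly soluble protein engineered to suppress dimerisation, and cell-free expression typically gives only micromolar to tens of micromolar concentrations. Neutral pH, 30 °C and 260 mM potassium glutamate are ordinary conditions for producing it in soluble form. Shaking can unfold some protein at the air interface, but unfolded GFP loses its fluorescence. The silk domain, by contrast, has a strong tendency to associate and is much the likelier cause of bright particles.

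Extract proteins may also precipitate over ten hours and trap some fusion protein. Passively trapped solution would be about as bright as its surroundings, however, so a distinct fluorescent particle requires local concentration of the fusion. The particles may well contain some host protein, which would matter for a purity or mass measurement but has little effect on this count. An mEGFP-only reaction would document the dependence on silk, and should give mostly diffuse fluorescence.

The estimate is therefore 4,000 particles per 2 μL, or 2,000 per μL, multiplied by 100 μL. About 2 × 10^5 microscopically visible silk assemblies per reaction should be reported.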